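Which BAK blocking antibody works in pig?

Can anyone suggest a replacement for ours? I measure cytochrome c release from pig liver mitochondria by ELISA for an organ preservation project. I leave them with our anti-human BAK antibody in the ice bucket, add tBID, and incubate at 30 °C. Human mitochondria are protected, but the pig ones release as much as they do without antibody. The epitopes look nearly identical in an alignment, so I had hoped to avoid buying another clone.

Best answer: Before ordering anything, move the warming ahead of the tBID. Your antibody may bind pig BAK too slowly in the cold. At present your tubes warm up only once activation is under way, which can destroy the epitope, and released cytochrome c won't go back. The alignment can't exclude this. A nearby loop might have to move to admit the antibody, for instance, although that explanation is unproven.

Split the pig and human preparations, and give them 5 µg antibody per 50 µL for half an hour, one set on ice and one at 30 °C. Remove a little for a native gel shift, then add tBID and compare release with antibody-free tubes. Heat alone can activate BAK, so also warm tubes that get no tBID, both with and without antibody.

If warming brings both a shift and protection, keep your clone. For a partial block, allow more time until the shift stops growing, then use more antibody. This advice rests on experience with one antibody, but checking is cheap.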